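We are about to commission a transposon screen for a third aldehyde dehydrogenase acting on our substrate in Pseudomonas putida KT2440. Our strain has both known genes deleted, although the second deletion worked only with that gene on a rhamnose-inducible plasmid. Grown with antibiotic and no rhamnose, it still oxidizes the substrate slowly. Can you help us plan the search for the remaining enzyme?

Your third enzyme could be the second one, leaking from the plasmid. Settle that first by attempting to cure the strain, since a deletion that was hard to recover may still be viable.

Save a stock, then carry independent cultures through several daily 1:1,000 transfers in LB without antibiotic or rhamnose. Replica plate colonies from every transfer and take the earliest drug-sensitive ones. Confirm by PCR that both loci are deleted and that the vector and its gene are gone.

Compare genome sequences of the starting strain, the carrier and the cured clones. Where another gene has changed, express its intact version in a cured clone and see whether growth worsens, suggesting suppression. Also disrupt it in the starting strain and assay oxidation.

Now measure oxidation and growth beside plasmid-free wild type and singles, omitting antibiotic and rhamnose. Commission the screen if activity above a cell-free blank persists.

Curing has only a small track record here. If a control loses the plasmid but your mutant cannot, or cured clones are very sick or need suppressors, use depletion and quantify leftover enzyme before invoking another.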